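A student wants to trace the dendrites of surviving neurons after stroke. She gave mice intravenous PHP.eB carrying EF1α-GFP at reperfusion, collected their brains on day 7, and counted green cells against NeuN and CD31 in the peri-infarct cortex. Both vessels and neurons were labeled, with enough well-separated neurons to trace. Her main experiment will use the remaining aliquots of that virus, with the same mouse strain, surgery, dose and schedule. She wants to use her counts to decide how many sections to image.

**Question 1. When can a GFP pilot give the wrong idea of which cells will express a vector?**

It can mislead when it stands in for a vector with different cargo, or when healthy animals stand in for injured ones. Intravenous PHP.eB enters the brain through endothelium, which both injury and a cargo such as a transcription factor can alter. Matching the capsid and promoter is then insufficient.

**Question 2. Does her pilot involve either substitution?**

It does not. She will inject aliquots of the same virus into the same stroke model on the same schedule. GFP is her actual cargo, so the pilot directly measured the labeling she needs to predict. She can use her counts without another pilot.

**Question 3. How many sections should she image?**

She should divide the number of neurons needed per mouse by the mean number of traceable GFP-positive, NeuN-positive cells per peri-infarct section. She then rounds up, adds a margin for the variation among her pilot mice, and starts the experiment.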